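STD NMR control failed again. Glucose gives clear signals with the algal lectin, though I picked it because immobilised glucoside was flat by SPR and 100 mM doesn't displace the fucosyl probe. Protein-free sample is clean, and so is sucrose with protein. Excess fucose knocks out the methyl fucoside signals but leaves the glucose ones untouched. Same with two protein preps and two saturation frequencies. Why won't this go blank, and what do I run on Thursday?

My best bet is that glucose really binds, at a second site separate from the fucose pocket. Your clean controls argue against direct irradiation and general sugar stickiness, and fucose should have suppressed the signals if the site were shared.

The earlier negatives fit this. Probe displacement only reports on the fucose site, while both the SPR glucoside and sucrose have a substituted anomeric position. A pocket that needs the free reducing end would miss both. Alternatively, the interaction may simply be too weak for your SPR setup, since STD readily detects millimolar binding.

On Thursday, keep your usual conditions, or start with 20 µM protein, 2 mM sugar and 2 s saturation, and run these in order:

- Run methyl fucoside as the positive and sucrose as the negative. That gives you a working control pair whatever glucose does.
- Compare glucose with methyl alpha- and beta-glucoside. If both glycosides are blank, the free anomeric hydroxyl probably matters. If either responds, suspect the linker, anomeric configuration or sensitivity in SPR.
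- Titrate glucose from about 0.5 to 50 mM with fucose in excess. Plot the STD amplification factor, preferably at a short saturation time of 0.5 to 1 s. A plateau supports a discrete site, whereas a straight line means very weak or nonspecific contact.
- Test glucose with an unrelated protein of similar size. Comparable signals would point towards nonspecific contact after all.

Make the glucose stock the day before so that the anomers equilibrate. Also check the resolved alpha and beta signals in your existing spectra, each normalised to its reference intensity, because a strong preference would already suggest specific recognition.

If binding saturates, confirm it by HSQC titration, ITC or a crystal soak before claiming a second site. If it stays ambiguous, carry on with sucrose as your control and report glucose as giving an STD response that fucose does not compete.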